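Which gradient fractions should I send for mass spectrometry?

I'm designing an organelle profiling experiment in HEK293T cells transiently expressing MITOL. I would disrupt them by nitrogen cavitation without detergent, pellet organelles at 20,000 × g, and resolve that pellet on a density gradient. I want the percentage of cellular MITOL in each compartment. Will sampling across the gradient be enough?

Include the supernatant from the spin before the gradient. Otherwise your percentages will add up to 100 while describing only the MITOL that pelleted.

There is a specific reason to check. In HeLa cells broken with a needle and no detergent, transiently expressed MITOL is well represented in the 20,400 × g supernatant, four transmembrane segments notwithstanding. Including the p97 inhibitor NMS-873 during lysis doesn't abolish this. Whether cavitated HEK293T cells behave similarly is unproven, so begin with a pilot blot.

Load equal cell equivalents of postnuclear input, pellet and supernatant, and probe for MITOL, Tom20, PMP70 and LDH. Check that pellet plus supernatant roughly matches the input. Then multiply each compartment's share of gradient MITOL by pellet/(pellet + supernatant) to express it as a share of postnuclear MITOL.

Don't let the software assign the remainder to cytosol just because it accompanies LDH. It might have detached during preparation or be on small suspended membranes. Submit the supernatant with your gradient samples, and list its MITOL as unsedimented unless intact-cell microscopy supports a cytosolic location.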